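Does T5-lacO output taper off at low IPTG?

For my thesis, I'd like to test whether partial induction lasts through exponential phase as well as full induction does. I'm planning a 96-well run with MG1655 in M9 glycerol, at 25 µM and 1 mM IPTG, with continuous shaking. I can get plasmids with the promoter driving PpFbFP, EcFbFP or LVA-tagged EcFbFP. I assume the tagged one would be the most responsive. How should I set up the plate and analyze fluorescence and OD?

I would pass on all three and put iLOV behind that promoter. When T5-lacO drives strong plasmid expression in M9, both PpFbFP and EcFbFP show fluorescence/OD tapering through exponential phase, and glycerol makes it worse. YFP barely changes under the same conditions. Since tapering is exactly what you're looking for, those plasmids would hand you a false positive. The LVA tag doesn't rescue EcFbFP.

One possible reason is that cells make the protein faster than they can supply its flavin, but you don't need the mechanism to solve this. With iLOV the downward drift disappears, and the signal stays close to YFP across a broad span of IPTG concentrations.

Here is how to run it.

1. Make two constructs, one with iLOV and one with YFP. Use the same T5-lacO promoter and backbone, and put both into MG1655. The YFP strain lets you see whether a trend survives a change of reporter.
2. Lay out replicate wells of each strain and of nonexpressing MG1655, in M9 glycerol at both 25 µM and 1 mM IPTG. Keep everything on a single plate.
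3. Keep that plate well aerated, because YFP cannot mature without oxygen.
4. At each time point, read OD, the YFP channel and the flavin channel. Excitation at 450 nm with emission at 495 nm works for iLOV.
5. Work out fluorescence/OD, and subtract the nonexpressing strain's value for that channel and condition.
6. Compare the two reporters' trends at each dose while growth is exponential, for instance between OD 0.4 and 0.8.

If the reporters tell different stories at either dose, measure mRNA there to decide. If both taper at 25 µM and hold at 1 mM, conclude that partial induction fades. If both hold at both doses, write that partial induction lasts through the window just as full induction does.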